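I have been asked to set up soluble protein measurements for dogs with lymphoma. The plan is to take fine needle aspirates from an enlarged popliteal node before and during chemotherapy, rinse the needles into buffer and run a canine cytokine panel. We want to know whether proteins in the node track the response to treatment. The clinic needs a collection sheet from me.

I need to settle which rinse we assay. My instinct is to take the first pass, since a repeat may look bloody. But in healthy human level Va neck nodes, sampled without suction and read by Olink, the second pass's first flush gives more signal and better donor agreement, and ordinary blood carryover cannot account for that signal. A cancerous dog node may behave differently, so I have a reason to compare before choosing.

In three or four dogs, we will enter one node twice with fresh 23G needles. Each needle gets four 1 mL flushes of ice-cold PBS into separate tubes. I will note the color, spin at 400 g for 5 minutes and store each supernatant at −80°C. An identical needle filled with that dog's blood gets the same handling.

Then I will measure a few of our cytokines in both first flushes and the blood. If pass two beats both, we adopt it. If pass one equals or betters it and exceeds blood in every dog, one puncture will do unless cytology needs more cells. The pilot sheet will ask for two passes and a blood needle.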